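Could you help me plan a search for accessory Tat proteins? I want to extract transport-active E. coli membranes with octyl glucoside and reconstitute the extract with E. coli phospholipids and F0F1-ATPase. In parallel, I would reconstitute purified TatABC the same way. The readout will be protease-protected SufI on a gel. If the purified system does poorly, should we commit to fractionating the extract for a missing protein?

A quick reading would blame a missing protein for a shortage of glycolipid. Both preparations will be essentially inactive without added MPIase, however active the starting membranes were.

Obtain purified MPIase and fuse both sets of vesicles with MPIase/diacylglycerol liposomes, bringing each additive to 5% of final phospholipid. Count every protected SufI band, because extract-derived vesicles leave the signal peptide on transported substrate. Expect only the modest activity of inverted membrane vesicles. Consider fractionating if the supplemented extract clearly outperforms supplemented TatABC at matched Tat content and energization. Otherwise, continue with the purified system.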